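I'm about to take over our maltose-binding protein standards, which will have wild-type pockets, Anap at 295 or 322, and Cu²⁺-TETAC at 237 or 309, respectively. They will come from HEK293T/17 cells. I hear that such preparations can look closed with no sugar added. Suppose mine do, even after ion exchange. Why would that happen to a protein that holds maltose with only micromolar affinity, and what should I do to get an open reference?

The effect itself is real. Anap-labeled MBP from this cell line can give closed-state FRET and no maltose response after extensive cleanup, with the donor at either of my positions.

The cause is less clear. My best guess is that the protein picks up a ligand in the cell, possibly glycogen, and carries it through purification. The micromolar figure is no objection, since it describes maltose and tells me nothing about how quickly something else would leave. But this hasn't been proved, and the labeled protein could instead prefer to close around an empty pocket. I won't write "glycogen-bound" on the tubes.

Fortunately, my procedure is the same in either case.

I'll begin by measuring both pairs with and without saturating maltose, alongside versions that lack the acceptor cysteine. Taking f as fluorescence after acceptor divided by fluorescence before, I get E = 1 − f(with cysteine)/f(without cysteine). The Förster distance R₀ then gives me r = R₀(1/E − 1)^(1/6).

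Next I'll look at direction and size. Closure should bring 295 and 237 about 8 Å nearer, raising quenching, and take 322 and 309 about 4 Å apart, lowering it. My calculated changes may run a bit small. If I see that pattern, the sugar-free protein is open and I leave the pocket alone. If both pairs sit at their closed values regardless of maltose, calling them open would put me off by those entire distances.

In that event I'll make W340A. It switches reproducibly and typically comes within about 2 Å of both structures. Its success wouldn't prove that I had released a ligand. Refolding or bacterial expression might be worth trying and retesting if I needed the wild-type pocket, but neither is a demonstrated cure, and I only need a standard.

The mutant's apparent affinity is around 0.3 mM, so 1 mM maltose would leave nearly a quarter unoccupied. For a batch that stays closed, my decision is W340A, read without sugar for open and in 10 mM maltose for closed.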